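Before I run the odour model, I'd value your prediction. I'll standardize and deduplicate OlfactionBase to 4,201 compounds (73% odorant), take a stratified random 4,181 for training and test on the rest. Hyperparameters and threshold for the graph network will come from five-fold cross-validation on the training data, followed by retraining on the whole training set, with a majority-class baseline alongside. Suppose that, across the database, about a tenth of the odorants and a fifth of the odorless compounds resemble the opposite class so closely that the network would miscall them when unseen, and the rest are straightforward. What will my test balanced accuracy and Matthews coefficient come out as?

Your assumptions give a sensitivity of 0.90 and a specificity of 0.80, so a large test set would show a balanced accuracy of 0.85 and a Matthews coefficient near 0.69. Would one split land close to that? With hundreds of test compounds it would, but 4,201 minus 4,181 leaves just 20, about 15 odorants and five odorless.

Each odorless miss then costs 0.10 of balanced accuracy. You have roughly a 33% chance of drawing no difficult odorless compounds, 41% of drawing one and 26% of drawing two or more. There is even about a 7% chance of a perfect score on all 20. Stratification fixes only the class counts, and tuning cannot remove this luck. I'd hold out around 800 compounds or use nested cross-validation.

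As planned, your scores can't be predicted closely. They will probably beat the baseline's 0.5 and zero, but balanced accuracy could fall anywhere from roughly 0.65 to 1.0, and the Matthews coefficient from roughly 0.3 to 1.0, depending on which 20 molecules you draw.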